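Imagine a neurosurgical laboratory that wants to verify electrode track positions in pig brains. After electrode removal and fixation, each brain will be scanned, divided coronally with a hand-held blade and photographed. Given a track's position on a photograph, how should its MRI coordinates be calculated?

Tissue can bend and blades can wander, so a photographed point originates at r = p + d, where p lies on a fitted plane and d is its displacement. Resolve d into two in-plane components and one perpendicular component. A 2D warp forces the last to zero, leaving any depth error untouched. Hence the final optimization must fit all three together.

Fixed human slabs generally show such curvature, sometimes needing 6.5 mm in depth. Verify the benefit in pigs using left, right and midline gray-white overlays. Try blended, rechecked hemisphere fits for lingering mismatches; otherwise, take coordinates from the bilateral fit.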